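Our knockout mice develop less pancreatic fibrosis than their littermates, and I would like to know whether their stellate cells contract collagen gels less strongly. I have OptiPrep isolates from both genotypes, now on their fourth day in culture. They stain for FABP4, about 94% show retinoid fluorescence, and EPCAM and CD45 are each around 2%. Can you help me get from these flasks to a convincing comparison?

A quick gel assay could blame the knockout for weak contraction when those gels simply received fewer stellate cells. Surface mesothelial cells co-purify on gradients and can satisfy every check you list. They may account for about one cell in three, although that figure is poorly established.

1. On the day you would cast gels, co-stain each isolate for the fibroblast marker SCA1 and the mesothelial marker GPM6A. Score both against total nuclei.
2. Confirm by qPCR, using Msln and Upk1b for mesothelium and Dpt and Ly6a for fibroblasts.
3. If either genotype carries appreciable mesothelium, sort both identically. The essential addition is positive selection for SCA1, within retinoid-positive cells lacking F4/80, CD31 and CD45.
4. Repeat both tests. Look for a steep loss of Msln and Upk1b with Dpt preserved. Provisionally accept at least 90% SCA1-positive and under 5% GPM6A-positive cells.
5. Check Acta2 in sorted and unsorted cultures, since activation by sorting could alter contraction.

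Then seed equal numbers of verified fibroblasts per gel.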